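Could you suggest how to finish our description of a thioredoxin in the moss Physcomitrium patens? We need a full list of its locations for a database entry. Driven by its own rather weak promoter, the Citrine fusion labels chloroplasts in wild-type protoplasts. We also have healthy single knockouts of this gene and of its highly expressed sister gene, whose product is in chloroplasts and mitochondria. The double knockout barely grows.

Use the sister gene's knockout before submitting. An abundant, redundant paralog can leave one pool of a scarce protein undetectable, even with sensitive imaging. Transfect your native-promoter fusion into that knockout and wild type in parallel, then compare overlap with a mitochondrial marker at matched settings. Separately, try a strong-promoter fusion in wild type. Mitochondrial labeling in both tests supports a second location, but overexpression alone might mistarget the protein. State the conditions in your entry. The precedent is a single Arabidopsis gene pair, so seek confirmation in wild-type moss mitochondrial proteomics.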